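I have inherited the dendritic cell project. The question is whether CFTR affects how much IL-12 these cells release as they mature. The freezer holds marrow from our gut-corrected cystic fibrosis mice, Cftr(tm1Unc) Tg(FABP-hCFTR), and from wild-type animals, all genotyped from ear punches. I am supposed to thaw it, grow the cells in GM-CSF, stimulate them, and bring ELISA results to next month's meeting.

I should get marrow from mice without the rescue transgene and show that the cultured cells lack CFTR before measuring IL-12. The FABP promoter is meant to confine human CFTR to the intestine, yet this strain's macrophages express it. I cannot assume that dendritic cells do too, but they come from the same marrow, and GM-CSF cultures contain macrophages anyway. Normal IL-12 from the frozen stock might therefore mean only that CFTR was still there. Functional rescue has not been established even in macrophages, so I will treat it as a possibility to exclude.

First, I will request Cftr-null donors and wild-type littermates, asking explicitly whether the line is gut-corrected. The ear punches establish only which DNA our mice carry.

Second, I will extract RNA from the finished cultures and treat it with DNase. I need a mouse-specific assay within the disrupted region and an assay that picks up human CFTR. Wild-type cultures and CFTR-expressing human epithelial cells will be positive controls, while reactions lacking reverse transcriptase will reveal contaminating DNA.

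Third, I will read the assays as a pair. If my second primer set amplifies both species, a signal there with none in the mouse assay suggests the transgene. I will sequence the product to rule out leftover mouse transcript. With those shared primers, relative abundance is 2^(−ΔΔCt), where ΔCt is CFTR Ct minus reference gene Ct and ΔΔCt is mutant ΔCt minus wild-type ΔCt. Both species must amplify with similar efficiency.

Fourth, I will look for protein with an antibody that binds mouse and human CFTR, running transgene-free null cells alongside.

I can put one thawed vial through the same checks. If those cultures prove to lack CFTR, the frozen marrow may still serve. Otherwise, the ELISA waits for the new donors.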